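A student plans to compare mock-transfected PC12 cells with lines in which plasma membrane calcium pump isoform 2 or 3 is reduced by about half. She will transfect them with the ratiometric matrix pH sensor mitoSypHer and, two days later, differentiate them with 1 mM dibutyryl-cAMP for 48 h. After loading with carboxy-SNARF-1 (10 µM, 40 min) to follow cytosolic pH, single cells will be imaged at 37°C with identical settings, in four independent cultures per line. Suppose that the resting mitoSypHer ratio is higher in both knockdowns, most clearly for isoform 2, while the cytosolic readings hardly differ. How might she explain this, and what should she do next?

A higher mitoSypHer ratio normally means a more alkaline matrix, so I first wonder whether knockdown could change the sensor's response instead. That would require a shift in its pKa or spectrum. The same protein occupies the same compartment in every line, ratioing largely removes expression differences, and SypHer lacks HyPer's peroxide response. Halving a plasma membrane pump offers no convincing route to such a shift.

Could SNARF bleed into the measurement? Its emission is mostly redder than SypHer's, and with a suitable green bandpass filter, it would take a sizeable, line-specific difference in relative brightness to create this pattern. That seems unlikely, and SNARF-only cells would check it easily.

I would therefore read this as a more alkaline matrix and, with cytosolic pH unchanged, a larger mitochondrial pH gradient, especially after isoform 2 knockdown. Reduced calcium extrusion plausibly raises matrix calcium, stimulating dehydrogenases and proton pumping. Next she should calibrate both probes in each line using nigericin and monensin in high-potassium buffers, converting the ratios into a pH gradient. She should then measure resting calcium, test whether BAPTA-AM narrows the difference, and measure membrane potential separately, since a larger pH gradient need not mean a larger total proton-motive force.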